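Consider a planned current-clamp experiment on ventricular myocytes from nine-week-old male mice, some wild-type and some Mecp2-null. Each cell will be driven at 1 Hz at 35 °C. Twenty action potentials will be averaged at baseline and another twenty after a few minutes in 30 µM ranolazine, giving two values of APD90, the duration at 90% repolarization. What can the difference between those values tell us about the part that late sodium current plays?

Between stimuli, membrane voltage follows C × dV/dt = −(I_late + I_other), where C is capacitance and I_other sums all remaining currents. Late sodium current flows inward, so reducing it alone favors earlier repolarization. APD90, however, depends on the whole sum. To a first approximation, the observed change is L + X + D, where L comes from late current block, X from any other drug actions, and D from vehicle and drift. The procedure follows from these terms.

1. Choose the drug by its net effect, which matters most. Sodium-selective voltage clamp confirms block but does not measure X. Knowing that the potassium current IKr is negligible removes just one candidate for X. In these cells, 30 µM ranolazine inhibits late current and nevertheless prolongs APD90. A positive X outweighing a negative L would account for this, but remains conjecture. The prolongation cannot show that L is zero. Use the more selective eleclazine at 10 µM, which shortens APD90.

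2. Apply it to both genotypes. Nothing in the expression requires an abnormal current for a response to occur, and eleclazine does shorten wild-type APD90. The proportional fall can match that in mutants, so shortening is no evidence of enlarged late current.

3. Remove D. For each cell, compute P = 100 × (second APD90 − first APD90) / first APD90. Do the same for cells given vehicle over an identical interval. Within each genotype, subtract mean vehicle P from mean drug P. What remains estimates L + X as a percentage of baseline.

4. Distinguish L from X. One compound supplies only their sum, even when that compound is eleclazine. An unrelated selective blocker shares the intended target but is unlikely to share the same side actions. Repeat the measurement with one, and conclude that late current contributes to APD90 when both drugs give a vehicle-corrected decrease.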